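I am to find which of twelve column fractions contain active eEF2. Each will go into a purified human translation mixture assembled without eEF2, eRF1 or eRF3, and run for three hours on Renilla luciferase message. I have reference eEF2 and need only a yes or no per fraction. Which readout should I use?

Light is easiest, but with components missing, an end product can mislead if it has another source. Plants with defective cell-to-cell RNA movement can still show RNA-induced bleaching, probably through delivery by sap and other channels.

Here, luciferase may stay nearly fully active without release factors, apparently through stop codon readthrough. Results elsewhere are mixed, so for a termination question I would check for longer, RNase-resistant bands.

My question concerns elongation, though. Every luciferase chain needs eEF2, wherever it ends, so readthrough cannot light up an inactive fraction. I'll use luminescence, with the usual buffer blank and reference eEF2, and keep the fractions that are clearly above the blank.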